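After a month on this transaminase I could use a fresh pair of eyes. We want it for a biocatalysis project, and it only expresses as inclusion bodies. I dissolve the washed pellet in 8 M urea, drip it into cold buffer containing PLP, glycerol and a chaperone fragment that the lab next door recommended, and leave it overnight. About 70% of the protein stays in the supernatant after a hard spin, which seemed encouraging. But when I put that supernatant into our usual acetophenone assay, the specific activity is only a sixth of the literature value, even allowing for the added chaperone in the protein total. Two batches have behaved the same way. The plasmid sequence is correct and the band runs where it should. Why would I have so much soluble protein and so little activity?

My best bet is that much of your protein is in soluble aggregates or held, misfolded, by the chaperone fragment. A hard spin removes only large particles, and a fragment can keep a client soluble without finishing its folding.

The quickest test is gel filtration, monitoring 280 nm and bound PLP at about 410 nm, then assaying the fractions and running them on a gel. I would consider these causes in order:

- Misfolded material will appear in the void volume or together with the chaperone. Refold at 20 to 50 µg/mL, comparing samples with and without the fragment and 0.4 M arginine. Solubilise in 6 M guanidine with 10 mM DTT, which dissolves aggregates better and avoids carbamylation by aged urea.
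- Incomplete assembly or cofactor loading will give monomers or a peak with little bound PLP. These enzymes generally need to be dimers or tetramers. Dialyse out the denaturant, concentrate gently, and incubate with 0.1 to 0.5 mM fresh PLP for a few hours at room temperature in the dark.
- An assay mismatch becomes likely if a correctly sized, PLP-loaded peak is still slow. Match the paper's pH, temperature, pyruvate concentration and amine enantiomer, and check the extinction coefficient and path length. Protein, PLP and pyruvate all absorb at 245 nm, so make sure that the starting absorbance is in range and that doubling the enzyme doubles the rate.

If the correctly sized peak has the literature activity, you may already have a usable process. A sixth of 70% is about 12% active yield, which can be plenty from inclusion bodies. For biocatalysis, you may not even need to remove the inactive material.

If a small refolding screen brings no improvement, judged by total units recovered, I would revisit soluble expression at 16 to 18 °C with weak induction and GroEL/GroES coexpression or an MBP fusion. Assay the cleared lysate even if you see no band, since it can still hold useful activity.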